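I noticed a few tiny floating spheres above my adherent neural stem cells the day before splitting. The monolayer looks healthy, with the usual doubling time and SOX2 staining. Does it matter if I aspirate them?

No, it's fine to aspirate them. Adherent neural stem cells often shed a few small spheres as the culture gets dense, because cells round up to divide and sometimes stick to each other instead of reattaching. With normal growth and SOX2 staining, you're losing nothing important, so split as planned.

If they become numerous or the monolayer starts peeling, split a little earlier, at about 70 to 80% confluence, and use freshly coated laminin plates.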